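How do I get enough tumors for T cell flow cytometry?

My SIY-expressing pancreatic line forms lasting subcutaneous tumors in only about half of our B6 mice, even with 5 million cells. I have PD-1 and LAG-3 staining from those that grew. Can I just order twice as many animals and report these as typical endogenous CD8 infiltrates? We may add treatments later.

Best answer: That result would describe only tumors that escaped early CD8 rejection. Give one 200 µg intraperitoneal injection of depleting anti-CD8 at inoculation, and all your mice may grow tumors. Around week three, expect abundant recovered CD8 cells in the tumors, carrying exhaustion markers. Verify recovery in blood before harvesting. Evidence is narrow, so pilot against isotype.

When adding treatments, also treat undepleted controls and compare CD103 on tumor-specific cells. Early immune blockade can prevent cures by radiation plus anti-CTLA4, though a start three weeks after anti-CD8 is untested.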